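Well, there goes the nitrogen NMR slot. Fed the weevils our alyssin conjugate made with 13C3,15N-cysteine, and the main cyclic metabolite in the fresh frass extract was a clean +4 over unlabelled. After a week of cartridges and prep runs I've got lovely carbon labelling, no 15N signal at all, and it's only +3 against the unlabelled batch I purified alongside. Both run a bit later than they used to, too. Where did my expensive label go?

Your label most likely left as ammonium during purification and went out with the aqueous waste. The fresh +4 shows that the weevils kept the cysteine nitrogen, and the later retention of both batches says you've isolated a different compound. Any remaining nitrogen comes from alyssin and is unlabelled, hence the silent spectrum.

My best bet is that the cysteine conjugate is oxidised to an imine, which cyclises with the labelled nitrogen as an amino group outside the ring. Spontaneous hydrolysis during cartridge and prep steps then replaces that group with OH, giving the cyclic mercaptopyruvate conjugate with all three labelled carbons intact. Hydrolysis of a primary amide would give the same shift, but is less likely under mild conditions.

You can check this in your existing files. The purified unlabelled compound should be 0.984 Da heavier than the fresh one, about m/z 310.025 versus 309.041 in negative mode if I have the right metabolite. The labelled compound will sit at nominal 313 both times, dropping just 0.013 Da, which makes the change easy to miss.

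Before spending more label, follow unlabelled fresh extract for a day at about pH 3, 5 and 7, cold and at room temperature, since it's unclear whether acid or warmth drives the conversion. Then collect frass frequently onto dry ice, freeze-dry it and extract with pure water, washing with dichloromethane if the nitrile coelutes. Skip the cartridges, do one quick prep run in the best conditions and freeze-dry immediately. Expect some conversion even so. Dissolve in dry deuterated DMSO and check retention and accurate mass just before the NMR.

You may not need another nitrogen slot. A carbon spectrum of fresh, barely cleaned extract should show an extra splitting of several hertz on the enriched carbon attached to 15N, which disappears on conversion. If that is unresolved, use MS/MS of the fresh +4 ion alongside NMR of the material you already have. Hang on to those fresh extract data, because retaining that nitrogen argues against ordinary transamination and points towards an oxidase. That route is unproven and both could operate, so test whether turnover in tissue extracts needs oxygen or a keto acid before naming the enzyme.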